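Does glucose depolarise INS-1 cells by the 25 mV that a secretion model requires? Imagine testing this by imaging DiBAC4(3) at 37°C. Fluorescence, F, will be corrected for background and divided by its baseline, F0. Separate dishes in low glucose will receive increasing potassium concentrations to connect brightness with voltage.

If brightness grows exponentially with voltage, ln(F/F0) = |z|ΔV/26.7 mV. Where potassium dominates, Nernst gives V = 26.7 mV × ln[K⁺] + constant. Hence regressing ln(F/F0) on ln[K⁺] above 10 mM, with an intercept, yields |z|, and thus ΔV.

With FLIPR dye in some HEK cultures, this comes within about 10%, while Goldman-Hodgkin-Katz, its borrowed permeabilities plausibly overrating other ions, underestimates by a third to a half. FLIPR's |z| is about 0.7, with 1 or more potentially signalling underestimates, and well below 0.6 overestimates of twofold upwards. DiBAC4(3) need not share that benchmark, so establish its |z| electrically before testing the 25 mV requirement.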